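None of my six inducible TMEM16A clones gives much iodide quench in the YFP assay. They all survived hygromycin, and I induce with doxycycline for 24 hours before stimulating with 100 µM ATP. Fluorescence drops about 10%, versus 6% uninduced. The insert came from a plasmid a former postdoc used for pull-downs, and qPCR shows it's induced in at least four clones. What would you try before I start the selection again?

Sequence the whole insert first. A pull-down construct could carry a truncation, mutation or disruptive tag that qPCR would miss, and six failures suggest a shared cause.

1. Transiently test your plasmid beside verified, untagged TMEM16A. If only the control works, rebuild before reselecting.
2. Try 1 to 5 µM ionomycin instead of ATP. Rescue points to weak purinergic signaling, so use fresh ATP or keep ionomycin.
3. Blot for full-length protein and check surface biotinylation. If either is weak, try 48 hours with fresh doxycycline at 1 µg/mL.
4. If the positive control also fails, confirm that your YFP is a halide-sensitive variant, use 50 to 70 mM final iodide, and record through agonist addition.

Keep the four inducing clones meanwhile, as they may be fine.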